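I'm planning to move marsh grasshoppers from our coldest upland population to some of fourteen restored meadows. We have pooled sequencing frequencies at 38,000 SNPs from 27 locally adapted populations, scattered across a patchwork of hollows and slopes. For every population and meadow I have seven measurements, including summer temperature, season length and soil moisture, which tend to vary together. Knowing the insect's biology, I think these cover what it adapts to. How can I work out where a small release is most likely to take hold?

I would rank the meadows by geometric genomic offset, estimating each variable's effects in its own latent factor mixed model (LFMM). With only 27 populations, a model containing all seven struggles to apportion effects among correlated measurements. Its noisy coefficients can rank sites worse than plain environmental distance. Separate models count shared effects repeatedly, but that tends to cost less when the real drivers are included.

Standardize the measurements as X, and put the meadows on that same scale. Keep every SNP passing quality and frequency filters in Y, and choose K from a genetic PCA. Then run this with R's LEA package:

`B <- sapply(1:7, function(k) lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)`

For each meadow, let d be its environment minus the upland environment, and calculate `mean((B %*% d)^2)`. Favor the lowest scores, without reading them as probabilities.

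The advantage of this approach rests on simulations, so check your shortlist against squared Euclidean distance and a joint fit of the leading environmental principal components. Repeat with each population omitted, and regard meadows that change rank sharply as uncertain.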